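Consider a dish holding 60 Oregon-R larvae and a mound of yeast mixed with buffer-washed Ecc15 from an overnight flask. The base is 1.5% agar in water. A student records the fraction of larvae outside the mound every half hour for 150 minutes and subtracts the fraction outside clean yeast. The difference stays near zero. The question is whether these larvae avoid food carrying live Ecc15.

Escape requires both a cue and larvae that respond to it, so zero escape implies indifference only if the cue was present. Overnight cells are in stationary phase, and cue production apparently requires renewed metabolism. Yeast paste alone does not suffice, and water agar adds no nutrients. Responsive and indifferent larvae therefore both predict zero here.

To separate them, supply nutrients from below. Rest the mound on LB agar for 30 minutes, add larvae, and repeat the subtraction against clean yeast on LB, keeping water-agar dishes alongside. Responsive larvae should mostly leave contaminated food, on LB only.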